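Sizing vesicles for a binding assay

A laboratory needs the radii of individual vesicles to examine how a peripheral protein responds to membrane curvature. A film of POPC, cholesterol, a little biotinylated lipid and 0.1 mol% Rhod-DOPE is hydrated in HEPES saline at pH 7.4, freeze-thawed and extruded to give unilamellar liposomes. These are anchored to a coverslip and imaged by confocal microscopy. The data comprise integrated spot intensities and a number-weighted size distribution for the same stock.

Converting brightness to size requires knowing where the label can go. When Rhod-DOPE is premixed into MC3-based mRNA nanoparticles, its signal tends to grow with volume. The likely, though unproven, reason is that the anionic dye accompanies RNA into the core with the protonated lipid during acidic assembly. In such particles the cargo-to-rhodamine ratio barely varies with size, and a labelled PEG-lipid is the appropriate reporter of area.

The present vesicles consist of one bilayer around water and contain no ionizable lipid. There is no lipid core to receive the dye. It resides in the membrane, and the conventional area calibration applies.

1. Subtract local background from each spot and correct for uneven illumination.
2. Exclude overlapping spots and obvious aggregates.
3. Take the square root of each remaining intensity I.
4. Calculate k as the stock's number-mean radius divided by the mean of √I.
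5. Assign each vesicle the radius r = k√I.

A vesicle four times as bright as its neighbour thus has twice the radius. These values can go directly into the curvature analysis.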